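Read an HIV antibody map hastily and you'll put antibodies in the wrong place. Filling a gap in the envelope's sugar coat stops them working, so you conclude that they target the gap. But one commonly used gap-filling mutation also blocks antibodies to a neighbouring site, and you've counted those too.

Similarly, replace a membrane enzyme's stem with a very short linker, and activity collapses. The stem's sequence looks essential, yet an unrelated linker of middling length works well. The short one possibly spoils folding. In both cases, a change does more than intended, and its intended target is credited with the whole loss.

Now take a scheduling problem.

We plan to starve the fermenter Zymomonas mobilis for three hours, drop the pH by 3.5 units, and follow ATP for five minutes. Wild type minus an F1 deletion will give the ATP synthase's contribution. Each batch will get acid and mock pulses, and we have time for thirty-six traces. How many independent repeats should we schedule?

Four traces per repeat suggests nine. But like the filled gap and the short linker, that deletion is trusted to remove just one thing. Here the vulnerable neighbour is ATP production by fermentation. If that fails too, nine repeats could give you a very precise overestimate.

Indeed, the starved F1 deletion can respond weakly even to glucose, which yields ATP without the synthase. An FO deletion, lacking the proton channel, can handle glucose normally and still show some rise after acid. The evidence is limited, and nobody knows why either happens, but a flat F1 trace cannot establish where wild type's ATP comes from.

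So schedule four repeats of nine traces: wild type and both deletions, each starved batch split among acid, mock and 5 mM glucose. Correct for baseline and mock, and read the glucose responses first. Subtract a mutant's acid response only if its glucose response matches wild type's, and call that estimate provisional.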